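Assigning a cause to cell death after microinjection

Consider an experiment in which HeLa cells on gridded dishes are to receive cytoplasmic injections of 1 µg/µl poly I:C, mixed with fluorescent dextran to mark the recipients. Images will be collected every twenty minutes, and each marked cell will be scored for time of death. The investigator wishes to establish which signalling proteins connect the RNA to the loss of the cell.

Nearly all the cells will die, most in about six hours. This response requires two cooperating proteins, the kinase PKR and the TLR3 adaptor TRIF. A search confined to cytosolic sensing misses the second, and RIG-I, MDA5, MAVS and IRF-3 are individually unnecessary.

The most informative step is to record survival curves for parental cells, each single knockout and the double knockout. Killing is inefficient without PKR, partly reduced without TRIF and prevented without both.

Next, stimulate the pathways separately and jointly. Express a gyrase B–PKR fusion in PKR knockout cells, and give 10 nM coumermycin A1, 5 µg/ml poly I:C in the medium, or both, alongside a vehicle control. Follow survival for 12 hours. Activating PKR with coumermycin kills roughly half the cells. External poly I:C kills few, which makes TRIF easy to dismiss, but the combination kills almost all, and this synergy depends on TRIF.

At 3 hours, harvest parallel dishes and blot for cleaved caspase 8 and both isoforms of its inhibitor, cFLIP. PKR lowers cFLIP, which accounts for at least part of the cooperation. Confirm the link by knockdown, which sensitises cells to external poly I:C, and by overexpression, which partly rescues doubly stimulated cells.

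Repeat the injections after six hours of treatment with 20 µM chloroquine or 20 mM ammonium chloride. Both inhibit endosomal acidification and reduce death. Stain stress granules to verify that PKR remains responsive.

The injected RNA may reach endosomal TLR3, but a cytosolic sensor combined with drug side effects could give the same pattern. Name TLR3 only if its knockdown matches the protection from TRIF knockdown. Before proposing transfer from the cytosol, assess leakage by releasing the same dose next to PBS-injected cells and scoring nuclear IRF-3. Base the principal conclusion on the knockout curves and the combined stimulation.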